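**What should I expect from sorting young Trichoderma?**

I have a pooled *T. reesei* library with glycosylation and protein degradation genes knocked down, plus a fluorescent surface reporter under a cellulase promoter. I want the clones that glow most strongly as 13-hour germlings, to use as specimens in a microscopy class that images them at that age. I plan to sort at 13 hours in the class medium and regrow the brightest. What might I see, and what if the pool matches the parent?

The usual approach is to sort bright germlings, and its flaw is that it misses differences that appear only later. That matters when people want cellulase hypersecretors from a library like yours. The pool can resemble its parent at 13 hours, while protoplasts made after 72 hours on cellulose can reveal a brighter group.

You want brightness at 13 hours, though, and you will measure it at that age in the medium you will use. A clone that stands out only after days on cellulose would do nothing for your class, so you have no reason to make protoplasts.

Be prepared for the pool to overlap the parent. For your purpose, that would mean there is no obvious brighter population to collect. If you see a bright tail, some of it may be large germlings or clumps, so compare single germlings of similar size.

Go ahead with your sort, regrow the candidates and check their germlings under the class microscope. Keep any that are reproducibly brighter, and use the parent if none are.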